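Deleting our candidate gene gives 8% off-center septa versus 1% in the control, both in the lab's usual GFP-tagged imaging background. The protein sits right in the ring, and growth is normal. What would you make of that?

It looks like a real but modest defect in positioning or anchoring the ring, which fits the localization. Normal growth is no objection, since cells tolerate the occasional unequal division. However, you have so far only shown it in the tagged background, so I would check an untagged deletion before assigning a function or calling its role minor.

There are three explanations worth considering:

1. The protein helps keep the ring in place. The phenotype should then persist without GFP and disappear when you restore the gene under its own promoter.
2. The deletion interacts with the tag. Tagged ring and septum proteins can be slightly impaired yet look normal until a second component is lost, so your matched control doesn't exclude this. The defect would weaken or vanish without GFP, giving you a useful genetic interaction to follow up. A tag can also mask a defect. GFP-Bgs1 partly suppresses ring sliding in pxl1Δ and may do so in other ring mutants, so if that is your tag, 8% could be an underestimate.
3. The isolate carries another mutation, or the cassette affects a neighboring gene. An unlinked mutation will segregate away in a cross, while a neighbor effect won't be rescued by restoring your gene elsewhere.

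One cross to untagged wild type sorts out most of this. Take two or three segregants of each of the four genotypes, grow them together to mid-log phase and stain with Calcofluor. Score about 200 septated cells per strain, blind, on three separate days. Measure the shorter compartment as a fraction of cell length, because the distribution tells you more than a cutoff does. Take the size of the effect from the untagged pair.

If the phenotype holds, film ring and nuclear markers every two minutes or so, checking that the marked strain reproduces it. A ring that forms centrally and then slides suggests poor anchoring. One that forms away from a central nucleus points toward Mid1 and the nodes, while a displaced nucleus suggests a microtubule problem.

If the untagged deletion looks normal, try it at 36°C or combine it with a mild ring mutation, since redundancy often hides the contribution of ring proteins.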